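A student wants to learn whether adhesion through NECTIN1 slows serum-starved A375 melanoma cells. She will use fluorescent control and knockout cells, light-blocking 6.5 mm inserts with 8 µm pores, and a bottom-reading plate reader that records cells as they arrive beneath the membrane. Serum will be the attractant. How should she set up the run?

**Should she load the cells and start the gradient at once?**

No. Whatever the detector, unsettled or sparse controls cross about as readily as knockouts, probably for lack of adherens junctions.

**What preparation reveals the difference?**

She should put 40,000 cells on each membrane and allow 12 hours there in medium free of serum, insulin and IGF1. Controls then migrate less than knockouts.

**When does recording begin?**

Once spare inserts show living controls with junctions, she should transfer the rest over serum, take a baseline reading and follow the increase for 6 hours.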